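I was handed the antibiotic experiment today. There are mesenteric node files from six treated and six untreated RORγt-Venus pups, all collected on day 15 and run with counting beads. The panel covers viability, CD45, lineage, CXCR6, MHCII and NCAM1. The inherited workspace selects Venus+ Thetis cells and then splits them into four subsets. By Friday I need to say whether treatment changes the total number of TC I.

I cannot keep Venus as a parent gate. TC I make so little RORγt that I would miss nearly half, and fate mapping would not recover most of those. I will count all live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ singlets, scale by bead recovery and the fraction stained, and only then record each pup's Venus-positive and Venus-negative shares. Doubling the existing numbers will not do, since antibiotics might dim RORγt without removing a single cell. If treatment has inflamed the nodes, I will need to validate the gate there first.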